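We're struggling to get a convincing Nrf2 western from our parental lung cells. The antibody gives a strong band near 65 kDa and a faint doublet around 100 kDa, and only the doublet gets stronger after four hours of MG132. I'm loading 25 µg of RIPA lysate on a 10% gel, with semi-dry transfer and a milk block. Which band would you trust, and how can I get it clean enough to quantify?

Trust the doublet around 100 kDa. Nrf2 is predicted at about 68 kDa but runs at roughly 95 to 110 kDa, and accumulation with MG132 fits its rapid proteasomal turnover. The unresponsive 65 kDa band is very likely nonspecific.

To confirm, run control and NFE2L2 siRNA samples at 48 hours, each with and without 10 µM MG132 for the final four hours. Quantify both bands together if both fall with knockdown. Lysate from KEAP1-mutant A549 cells makes a good positive control.

Faint basal signal is normal with intact KEAP1, so I'd work through these in order:

- Improve recovery, since Nrf2 is scarce and short-lived. Rinse quickly and lyse on the plate in a small volume of hot 1 to 2% SDS buffer, then heat and sonicate. Measure protein by BCA before adding reducing agent, and load 40 to 50 µg.
- Use an 8% gel and wet transfer to PVDF, at 100 V for 90 minutes in the cold with 10% methanol. Staining the gel afterwards will show whether protein is being left behind.
- Keep the milk block, but compare primary in 5% BSA and milk, starting at 1:1,000 overnight at 4°C. Milk weakens the signal with some antibodies.
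- Once you have a full-length validation blot, cut or mask the membrane at about 75 kDa so the strong band doesn't dominate the exposure.

For quantification, normalise to total protein, check linearity with a twofold dilution series, and use unsaturated images from at least three independent experiments. Match confluence and time since feeding, as both can shift Nrf2.

If it stays faint, try a knockout-validated monoclonal, then nuclear extracts. Should basal signal remain near background, avoid calculating fold changes against it, and support the blot with qPCR for NQO1, GCLM and HMOX1.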